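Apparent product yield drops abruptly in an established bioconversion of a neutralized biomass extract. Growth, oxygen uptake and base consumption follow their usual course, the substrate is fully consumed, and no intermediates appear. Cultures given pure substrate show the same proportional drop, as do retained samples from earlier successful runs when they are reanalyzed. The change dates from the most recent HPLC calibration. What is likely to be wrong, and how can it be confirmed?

The product calibration is almost certainly wrong, and the bioconversion is probably performing as usual. A process fault cannot lower the results for retained samples, and degradation in storage would be unlikely to match the drop in fresh ones.

The likeliest error is a standard more concentrated than its assigned value, which makes every sample read proportionally low. This could come from a weighing or dilution mistake, solvent evaporation, or a misapplied salt, hydrate or purity correction. Next is a processing error, such as incorrect standard levels, units or dilution factor, followed by different injection volumes for standards and samples. A degraded or incompletely dissolved standard would make results read high, so it does not fit.

I would check in this order:

1. Compare raw peak areas for a retained sample before and after the change. Similar areas with different reported concentrations place the fault in the calibration or calculation. Reprocessing the new injection with the old curve should restore the original result.

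2. Compare the calibration slopes. The change should account for the loss, so a slope 25% higher would give results 20% lower. Check the preparation record and software entries, particularly if the ratio is a round number or matches a ratio of formula weights.

3. Prepare a fresh standard from an independent weighing, ideally using another lot, and run it alongside the suspect standard. A larger area per stated concentration in the suspect one confirms a bad standard. If they agree, look again at the processing method.

4. If the retained sample's raw area has also fallen, compare injection volume, wavelength, integration and dilution between the sample and standard methods. Spike recovery or a second instrument can settle any remaining doubt.

Once the fault is corrected, recalibrate and reprocess everything measured since that date. Reinjection should be unnecessary if the raw areas are sound. Keep frozen aliquots of a well characterized sample to run after every calibration, and leave the culture conditions as they are.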